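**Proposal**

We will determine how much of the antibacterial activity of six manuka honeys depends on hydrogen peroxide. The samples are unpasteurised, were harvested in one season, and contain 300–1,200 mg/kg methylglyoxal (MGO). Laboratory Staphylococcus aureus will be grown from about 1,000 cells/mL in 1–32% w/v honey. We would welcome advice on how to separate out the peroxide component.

**Review**

You will presumably cancel one component and measure what goes missing. That overvalues the component whenever the cancelling agent also hampers another with the same effect. Platelet researchers meet this with GsMTx-4, a blocker of force-sensitive channels that also dampens the clot-promoting receptor P2X1.

Here the agent would be catalase, and the unintended casualty MGO. Catalase can shorten the growth delay from MGO alone, so plain subtraction may exaggerate peroxide activity and undervalue the rest.

Please add an MGO-matched artificial honey for each sample, identically diluted, and test everything with and without catalase. Record 24-hour curves, because final density misses the longer lag. Measure delays at 10% of untreated maximum density, relative to broth with the same enzyme treatment, and exclude wells that never get there. Call the delay removed from honey P, and that removed from its match R. Report peroxide's share as roughly (P − R) to P, divided by the honey's full delay, and state that this adjustment is unvalidated.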